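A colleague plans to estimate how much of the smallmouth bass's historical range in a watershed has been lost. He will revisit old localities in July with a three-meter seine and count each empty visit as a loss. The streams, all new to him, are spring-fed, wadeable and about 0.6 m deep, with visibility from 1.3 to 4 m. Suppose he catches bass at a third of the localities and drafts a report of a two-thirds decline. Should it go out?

Dividing empty visits by old localities is the obvious calculation, but it counts missed bass as lost populations. In these kinds of streams, snorkeling typically detects smallmouth two to three times as often as a small seine, so much of his decline could be illusory.

Cloudier localities are no automatic exception, since netting also detects less there. Snorkeling may remain ahead to around 1 m visibility, though little evidence covers that limit.

He should hold the report and snorkel the empty localities wherever visibility exceeds 1 m. Being new to these streams, he should also seine some again, especially the cloudiest.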